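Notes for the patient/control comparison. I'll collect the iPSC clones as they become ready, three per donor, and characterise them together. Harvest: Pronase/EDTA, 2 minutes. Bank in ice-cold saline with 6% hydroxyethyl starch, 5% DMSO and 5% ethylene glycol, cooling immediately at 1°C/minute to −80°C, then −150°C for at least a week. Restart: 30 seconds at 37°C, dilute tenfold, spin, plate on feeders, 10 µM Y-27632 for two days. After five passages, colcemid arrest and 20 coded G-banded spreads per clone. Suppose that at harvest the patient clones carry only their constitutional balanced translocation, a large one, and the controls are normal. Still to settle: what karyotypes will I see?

DMSO and ethylene glycol enter cells and limit ice damage, while hydroxyethyl starch protects from outside during slow cooling. At −150°C, chemistry has effectively stopped. Freezing injury mainly kills cells through membrane damage and apoptosis, leaving the survivors' chromosome structure intact.

Could banking nevertheless create or enrich an abnormal line? Brief, cold exposure to these concentrations is unlikely to break chromosomes. A rare variant would need a severe bottleneck or a strong growth advantage to become prominent, and here there is one freeze, Y-27632 to preserve broad survival, and only five passages. That leaves the small background risk of any iPSC culture, shared by patients and controls.

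I therefore expect the karyotypes present at harvest. Controls should be 46,XX or 46,XY, and patient clones should show the same balanced translocation in every analysable spread, with no added clonal changes. A large translocation is stably inherited through mitosis and readily seen by G-banding. An occasional spread missing a random chromosome is usually a preparation artefact. I can bank the clones as they become ready and characterise them together.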